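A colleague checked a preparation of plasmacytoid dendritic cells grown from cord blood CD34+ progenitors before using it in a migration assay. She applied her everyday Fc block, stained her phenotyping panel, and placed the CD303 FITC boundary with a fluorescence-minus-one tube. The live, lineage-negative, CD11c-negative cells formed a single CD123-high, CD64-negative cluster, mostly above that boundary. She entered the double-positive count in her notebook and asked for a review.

Her count can stand. CD303 becomes misleading in these cultures when a CD123-intermediate population binds the antibody nonspecifically, probably through CD64. That binding can outlast a routine block and is invisible in a tube lacking the antibody, which is when human IgG plus a commercial Fc blocker earns its place.

Here the gate contains only CD123-high cells without CD64, so both the suspect population and the suspected receptor are absent. Her usual block and boundary are appropriate. She should use the recorded number and set up the migration assay.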